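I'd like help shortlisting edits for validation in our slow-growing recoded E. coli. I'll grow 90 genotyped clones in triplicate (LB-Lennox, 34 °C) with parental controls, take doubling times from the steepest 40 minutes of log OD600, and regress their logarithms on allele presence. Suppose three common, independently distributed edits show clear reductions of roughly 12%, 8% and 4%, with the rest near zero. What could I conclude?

An edit's effect begins in a clone that may also carry untracked mutations. These could take or lend credit, but would have to accompany the same edit across many clones. With common, independently distributed edits, they are more likely to add scatter.

Growth then becomes optical density, and the steepest 40 minutes becomes a doubling time. Lag and final yield are left behind, so the result describes maximum growth rate. Selecting the steepest window can slightly exaggerate that rate, but similarly treated clones and parents should largely share the bias.

Finally, taking logarithms treats effects as multiplicative, although they might add. Here, multiplication gives 0.88 × 0.92 × 0.96, a reduction of about 22%, against 24% for addition. That difference is too small to plausibly reorder the edits or make a neutral one look clearly beneficial.

The three edits are therefore a sound shortlist, prioritised in the order 12%, 8% and 4%, as likely contributors to faster growth in LB-Lennox at 34 °C. The others show no appreciable average benefit in this panel. Rebuilding the three singly and together in the parent should confirm causation, with the triple expected to shorten doubling time by roughly 22%.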